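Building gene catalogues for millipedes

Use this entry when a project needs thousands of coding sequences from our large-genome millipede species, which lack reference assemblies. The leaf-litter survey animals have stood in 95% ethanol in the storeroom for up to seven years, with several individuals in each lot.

Try sequencing RNA from the stored animals before ordering genomic libraries, which mostly read noncoding DNA.

1. Pilot a few spare individuals, including the oldest. Similarly preserved spiders can give about 90% BUSCO gene recovery, but millipedes need checking.
2. Crush blotted bodies over liquid nitrogen and extract with 900 µl TRIzol plus 8 µl glycogen carrier, scaling up for large animals.
3. Amplify cDNA from the best extracts, sequence and assemble it, because even broken transcripts overlap.
4. Turn to DNA or fieldwork only after repeated failures, since individual specimens vary.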